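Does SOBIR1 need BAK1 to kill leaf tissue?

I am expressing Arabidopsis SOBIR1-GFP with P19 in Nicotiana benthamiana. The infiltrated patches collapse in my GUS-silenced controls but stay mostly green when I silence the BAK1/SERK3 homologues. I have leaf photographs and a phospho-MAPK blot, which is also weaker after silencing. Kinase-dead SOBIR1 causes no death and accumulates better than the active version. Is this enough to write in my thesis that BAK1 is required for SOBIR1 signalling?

The usual approach is to read less death after silencing as failed signalling, but that assumes the receptor is still there in similar amounts. Silencing BAK1/SERK3 lowers SOBIR1 protein, so your green patches could reflect receptor shortage. Your abundant kinase-dead version is no reassurance, because a partner can support accumulation independently of catalysis.

1. Sample silenced and control leaves about 40 hours after infiltration, before collapse. Immunoprecipitate SOBIR1 from equal total protein, since crude extracts may show nothing. Expect a weaker band, possibly too faint for phosphorylation measurements. If abundance falls, treat the phenotype as confounded.
2. Do the decisive test in unsilenced plants. Co-express SOBIR1 with a neutral control, wild-type BAK1, or an untagged dominant-negative variant that competes with endogenous BAK1. Use both D416N, which is kinase-dead, and C408Y, which impairs immunity but keeps most kinase activity. Start at an OD600 of 0.5 per construct and 1 for P19.
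3. Immunoprecipitate SOBIR1 and stain the gel with Pro-Q Diamond, then Sypro Ruby. Divide the receptor's Pro-Q intensity by its Sypro intensity, setting the neutral control to 100%. Kinase-dead SOBIR1 gives you the background.
4. Confirm that receptor amounts are comparable, adjusting the inoculum if necessary. Less death and a lower ratio than with wild-type BAK1 then support a signalling role.
5. Try the variants on Cf-4 with Avr4 to see whether the requirement extends to a ligand-triggered response.

Word the thesis carefully. Reduced phosphorylation shows dependence on functional BAK1, without establishing direct transphosphorylation or the order of events. Stabilisation by BAK1 is also unproven. Silencing can hit related SERK genes, and the stunted plants might express transgenes poorly, so check SOBIR1 transcripts and an unrelated membrane protein before making that claim.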